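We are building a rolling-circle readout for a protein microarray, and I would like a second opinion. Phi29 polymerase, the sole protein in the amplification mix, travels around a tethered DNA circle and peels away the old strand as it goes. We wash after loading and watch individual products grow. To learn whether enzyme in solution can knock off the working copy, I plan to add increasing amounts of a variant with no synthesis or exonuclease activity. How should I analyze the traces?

Use the standard competition fit, v/L = k₀ + k_ex·c, where v is speed, L is mean uninterrupted run length and c is variant concentration, including zero. The intercept gives spontaneous stopping, and a positive slope measures displacement.

A constant k₀ becomes doubtful when added polymerase can bind and stabilize a separate helicase, offsetting any shortening. Phi29 polymerase opens the duplex itself, so your mix has no such partner. Provided the variant binds primers normally, read a flat line as no detectable displacement across your concentration range.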